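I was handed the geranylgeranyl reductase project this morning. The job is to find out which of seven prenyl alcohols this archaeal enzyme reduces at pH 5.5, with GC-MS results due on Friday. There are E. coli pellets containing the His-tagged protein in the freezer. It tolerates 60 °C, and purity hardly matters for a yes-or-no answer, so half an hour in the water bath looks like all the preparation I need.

On reflection, I need enzyme that stays dissolved at pH 5.5, and surviving the water bath doesn't establish that. This reductase can come through neutral heating and then largely precipitate in acid, which would give me false negatives. I'll leave the lysate unheated, bind it to cobalt resin, wash, and elute at pH 7.4. Succinate goes in only when I assemble reactions. Since the evidence is slim, I'll first incubate an aliquot under assay conditions, spin it, compare pellet and supernatant on a gel, and confirm reduction of a known substrate.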